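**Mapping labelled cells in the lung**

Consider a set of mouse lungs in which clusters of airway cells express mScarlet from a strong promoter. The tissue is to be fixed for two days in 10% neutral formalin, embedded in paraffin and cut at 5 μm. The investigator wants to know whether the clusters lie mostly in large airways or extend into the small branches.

The customary approach is to immunostain at once, which can add a needless overnight incubation. Strongly expressed mScarlet and TagGFP2 can stay visible through this processing in vaccinia-infected lung, where antibodies increase brightness but reveal a similar pattern.

Laboratories do not all obtain this result, and even plentiful reporter may lose its fluorescence. First compare an unstained known positive with its immunostained neighbour and a reporter-negative section. Native signal is trustworthy when it follows cell outlines, clearly exceeds the negative and matches the stain. Where it misses many cells, use antibodies or frozen sections.

For direct viewing, just melt the wax at about 60°C. Residual wax can be given two 3-minute xylene changes, with signal survival checked on a spare. Rehydrate in 95% ethanol, 75% ethanol and distilled water for about 3 minutes each, and mount in aqueous DAPI antifade without retrieval. Image sample and control identically, just below saturation.

After a successful check, map the clusters directly, reserving adjacent sections for staining dim, questionable or apparently empty airways.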